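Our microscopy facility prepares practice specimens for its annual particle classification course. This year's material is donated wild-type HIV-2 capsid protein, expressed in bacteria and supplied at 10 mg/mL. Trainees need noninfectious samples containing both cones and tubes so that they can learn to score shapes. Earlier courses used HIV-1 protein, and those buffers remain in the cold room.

Make fresh buffer for this specimen.

1. Prepare 2.5 M potassium glutamate. Diluted to 1 M, this anion starts HIV-2 assembly in minutes, whereas NaCl tends to leave grids bare even at 3 M with IP6.
2. Bring all stocks to pH 7.0, which supports both required shapes. Acidic HIV-1 cone conditions would leave trainees scoring mainly spheres.
3. Combine 20 µL of glutamate stock, 2.5 µL of 1 M potassium HEPES, 1 µL of 50 mM IP6 and 0.5 µL of water. The IP6 encourages closed particles.
4. Finish with 26 µL of protein, since assembly may begin on contact, and warm at 37 °C for an hour.
5. Adsorb 3.5 µL for 90 seconds, then wash and stain with 2% uranyl acetate for contrast.
6. Score 50 or more particles over several squares, because they settle unevenly.
7. Rehearse a week ahead with both glutamate and chloride. Not every laboratory sees the same behavior, and the donated protein may differ.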